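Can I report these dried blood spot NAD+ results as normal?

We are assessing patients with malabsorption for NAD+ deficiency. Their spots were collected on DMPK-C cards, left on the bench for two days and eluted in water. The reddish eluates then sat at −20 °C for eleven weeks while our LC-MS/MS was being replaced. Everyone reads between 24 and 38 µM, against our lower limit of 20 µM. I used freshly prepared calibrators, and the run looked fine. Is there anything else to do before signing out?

NAD+ moves in opposite directions at the two stages of storage: it falls on a dry card, but can rise in a water eluate, even at −20 °C. With untreated cards and a delay like yours, a doubling or more is plausible. You therefore cannot call these patients normal.

The likely explanation is that enzymes survive drying and produce NAD+ from other metabolites. The red colour tells you that protein came off the paper, so enzymes may have come too.

Your result is roughly the patient's level multiplied by the fraction surviving on the card, the uncorrected recovery and the change in the tube. As an illustration, 16 µM × 0.65 for the first two together × 2.5 gives 26 µM. Fresh calibrators simply measure that inflated amount accurately.

Here is what I would do.

1. Report that deficiency cannot be excluded from these specimens. Do not just halve the values, because tubes differ too much. Late additions of solvent or internal standard will not rescue them either.
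2. Request new specimens on guanidinium-coated cards such as DMPK-B, which prevent the rise. Keep them at 4 °C and process them soon, since a month there still costs around 20%. Use leftover spots only if you have validated how they were kept.
3. Put labelled internal standard in the elution water. Unless you are injecting at once, add two parts acetonitrile to one part eluate before storing it.
4. Establish stability for cards and for extracts independently, at your actual holding times. Include several people, some with low NAD+. Work out 100 × stored / initial, and fail anything above 115% as well as anything below 85%.
5. Run paired blood, extracted immediately, against the entire card workflow, concentrating on values near 20 µM.

Support for all this is narrow and comes from healthy people. Do not assume that −80 °C solves it without testing that as in step 4.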